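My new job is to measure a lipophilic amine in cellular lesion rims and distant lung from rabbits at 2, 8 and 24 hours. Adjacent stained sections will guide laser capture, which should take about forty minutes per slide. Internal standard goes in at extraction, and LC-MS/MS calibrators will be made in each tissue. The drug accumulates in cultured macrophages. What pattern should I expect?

Cutting the wrong region is unlikely with the stained guides beside me.

Biology suggests that the macrophage-rich rims will be higher. But a reading is the true amount multiplied by the fraction recovered, and a late spike checks only the last part of that fraction. The unchecked part can change from one kind of sample to another.

My spike will neither spend forty minutes on a slide nor have to come out of a macrophage. With this sort of drug, microdissection can miss over half in lung and around nine tenths in lesions. Instability or retention is probably responsible, and those sizes may not transfer to mine. Still, rims could read lower at all three times while actually being richer, and I'd be tempted to invent a penetration barrier.

I can't predict the raw order, then, and shouldn't trust it without homogenates from the same rabbits. At each time I'll set aside lung and trimmed cellular lesions for homogenizing, estimate a separate microdissected-to-homogenate factor for each tissue, and divide by it. Whole lesions only approximate rims, which I'll state. Then I'll plot both methods against time, where an adequate constant factor should leave no systematic gap.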